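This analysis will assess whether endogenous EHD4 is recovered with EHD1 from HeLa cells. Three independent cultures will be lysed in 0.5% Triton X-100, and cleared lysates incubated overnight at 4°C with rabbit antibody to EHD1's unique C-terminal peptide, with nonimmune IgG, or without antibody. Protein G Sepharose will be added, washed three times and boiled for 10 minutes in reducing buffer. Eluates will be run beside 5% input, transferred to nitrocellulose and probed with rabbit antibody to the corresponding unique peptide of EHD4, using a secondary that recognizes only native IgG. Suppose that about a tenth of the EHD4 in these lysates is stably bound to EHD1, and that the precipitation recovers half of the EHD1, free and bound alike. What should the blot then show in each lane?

The EHD1 precipitate should show an EHD4 band at roughly 60 kDa, about as strong as the band in the 5% input lane. The nonimmune IgG and no-antibody lanes should be blank or show only faint background.

Recovering half of the EHD1 brings down half of the bound tenth of EHD4, which is 5% of the total. With the whole eluate loaded, this matches the input, although small washing losses may leave it slightly weaker. The precipitating rabbit antibody should not give an appreciable heavy-chain band near 50 kDa, because it has been reduced and boiled and the secondary recognizes only native IgG.

EHD1 is closely related to EHD4 and runs at nearly the same position, so cross-reaction of the blotting antibody could in principle imitate this result. However, the eluate holds only ten times as much EHD1 as the input lane. If the two proteins are roughly similar in abundance, the antibody would have to detect EHD1 about a tenth as well as EHD4 to produce a band of the expected strength. That is unlikely for an antibody directed at a peptide that EHD1 lacks.

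A band of about input strength in the EHD1 precipitate, with clean control lanes in all three cultures, will therefore be read as endogenous EHD4 associating with EHD1, at a level consistent with about a tenth of the EHD4 being bound.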